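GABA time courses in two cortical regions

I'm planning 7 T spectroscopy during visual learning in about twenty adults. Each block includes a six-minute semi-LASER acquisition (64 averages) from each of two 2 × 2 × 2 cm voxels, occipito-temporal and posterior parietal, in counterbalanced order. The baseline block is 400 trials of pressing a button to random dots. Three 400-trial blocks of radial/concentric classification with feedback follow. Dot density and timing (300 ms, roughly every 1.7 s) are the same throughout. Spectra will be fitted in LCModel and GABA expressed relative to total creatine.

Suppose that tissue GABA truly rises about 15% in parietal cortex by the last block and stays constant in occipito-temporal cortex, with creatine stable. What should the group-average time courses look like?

Let's follow the GABA from tissue to ratio. Whether it sits in vesicles, cytoplasm or extracellular fluid, mobile GABA contributes to the spectrum, so moving between compartments hides little. Phosphocreatine turning into creatine leaves our denominator intact. Each scan averages six minutes, and counterbalancing gives both regions the same average timing within a block.

Next we turn that signal into a spectrum. Activation changes blood oxygenation and can narrow lines by a fraction of a hertz, which might bias the fit. However, our baseline already has the same dot density, timing and button pressing, so only the extra effect of classification remains. We'd expect roughly a few percent of bias at most, well short of 15%. Signal-to-noise should also stay similar with fixed voxels and 64 averages, and we can check it alongside linewidth.

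Finally, LCModel must separate weak GABA peaks from larger neighbours and macromolecules. Any constant background assigned to GABA dilutes the change. If it made up a fifth of the estimate, for example, we'd see 12%. Erasing the rise would require background to dominate, which is unlikely with good 7 T spectra and suitable macromolecule modelling.

So we should draw parietal GABA/creatine ending about 15% above baseline, perhaps slightly less, and occipito-temporal GABA/creatine staying flat within noise. The intermediate parietal points will follow whenever the true rise occurs. Individual traces will be ragged, and with twenty people we'd expect standard errors of roughly 3–5 percentage points, but the group curves should separate by the last block.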